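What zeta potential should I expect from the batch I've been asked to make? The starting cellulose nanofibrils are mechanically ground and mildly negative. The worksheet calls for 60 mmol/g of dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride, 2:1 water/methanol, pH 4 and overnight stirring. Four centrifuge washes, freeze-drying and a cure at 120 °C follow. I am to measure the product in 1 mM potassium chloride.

It is tempting to predict from the amount going in, but this procedure exchanges the liquid several times before it locks anything in place. Under those circumstances the dose says little about the outcome. Molecules that are still dissolved or weakly adsorbed are diluted at each exchange, and the final loading depends on how much became anchored during the soak.

For my batch, anchoring means silanol condensation, and pH 4 is customary precisely because it holds that reaction back. That is probably why this silane leaves only traces on fibrils washed before curing, even when supplied in great excess. So I should expect a value near that of the starting fibrils, most likely still negative. Had I counted on a strongly positive one, I might have blamed the electrode or thrown out a good bottle of silane.

To get a positive charge that survives washing, I need to rewrite the worksheet for pH 8. I'll adjust the aqueous silane with dilute sodium hydroxide, stir for two hours, add the fibrils in methanol, check the pH again and leave it stirring for a full 24 hours at room temperature. The workup can stay. I then expect a positive reading even after an ethanol wash, although I can't predict its size. I'll run untreated fibrils beside it and take electron micrographs, since particles of roughly 10 µm are the price of this route.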